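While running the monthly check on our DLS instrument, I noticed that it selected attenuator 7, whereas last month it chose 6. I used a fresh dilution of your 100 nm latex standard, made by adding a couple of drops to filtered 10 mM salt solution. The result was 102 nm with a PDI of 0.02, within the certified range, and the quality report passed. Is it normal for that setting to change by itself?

Yes, that's normal, and your instrument has passed its check. In automatic mode, it picks the attenuator for each sample to keep the light reaching the detector within a suitable range. A result of 102 nm with a PDI of 0.02 and a passing quality report is just what you want.

The likeliest reason is that this month's dilution was a little weaker, since drops vary in size. On a Zetasizer, position 7 lets through about three times as much light as position 6, but a sample near the changeover point needs only a small difference to tip it either way. The size comes from how quickly the scattered light fluctuates, so the setting doesn't affect it for a properly diluted standard.

There's no need to repeat the measurement. Record the pass and leave the selection on automatic. It's useful to log the attenuator and derived count rate alongside size and PDI, because the derived rate corrects for attenuation and can be compared between months. For that comparison to be meaningful, make the dilution the same way each time, for example by weighing the drops and adding salt solution in proportion.

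I'd only look further if the setting moved by several positions, or kept climbing, at a fixed concentration, or if the size or PDI went outside your limits. In that case, try a fresh dilution in a clean cuvette, then another bottle of standard, before calling for service.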